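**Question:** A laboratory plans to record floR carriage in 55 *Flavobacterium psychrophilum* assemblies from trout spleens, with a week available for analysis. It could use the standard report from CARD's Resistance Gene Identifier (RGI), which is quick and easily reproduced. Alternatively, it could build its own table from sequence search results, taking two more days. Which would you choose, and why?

**Model answer:** The standard report applies a rigid criterion before a person sees the evidence. Wherever that happens, authentic cases that stray from expectation are liable to be recorded as missing. An immunoblot trimmed to a protein's predicted size makes the same error: native claudin-23 can run far higher, probably as an assembly, and be cut away.

Here the criterion is a gene-specific bitscore, and the stray is a floR with a few substitutions. Its carriers would be reproducibly labelled negative, understating carriage.

I would build the table, because CARD's cutoff can exclude a full-length floR of 99% protein identity, even in florfenicol-resistant isolates. It becomes a Loose hit, which the standard report leaves out. I would run `rgi main --include_loose` and filter every category, initially at 80% identity or more and 80–120% of reference length, inspecting borderline hits because these limits are provisional. After confirming alignment coverage, I would compare all 55 with ResFinder, keeping imperfect matches, and record intact genes found by both as present.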